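A native gel is used to check that a protein complex is still whole after chemical cross-linking. A weakly joined complex can nevertheless split on the gel while staying assembled in solution, possibly because the reagent loosens a contact that electrophoresis then breaks. Sound material gets rejected.

In general, a separation can break fragile contacts, and the sample takes the blame.

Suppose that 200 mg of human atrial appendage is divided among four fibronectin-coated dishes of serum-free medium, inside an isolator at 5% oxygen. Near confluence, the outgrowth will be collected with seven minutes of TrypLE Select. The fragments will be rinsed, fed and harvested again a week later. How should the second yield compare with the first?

The dish passes through a separating step and is then assumed unchanged, although such steps disturb weak attachments besides the intended one. Digestion matches electrophoresis, the coating's hold on the plastic matches the fragile contact, and the explant is the sample wrongly condemned. The second yield may therefore be far smaller, with cells still emerging but clumping or retreating. No dependable figure exists, and the failure may depend on the setup.

A brief harvest probably strips fibronectin, which serum-free medium may not replace. The gel misleads only the observer, whereas this surface really needs repair. Do not rely on leftover coating or matrix made by the cells. After every collection, rinse and add about 5 mL of 10 µg/mL fibronectin per 100 mm dish, leave it for 30 minutes at 37°C, and replace it with medium.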